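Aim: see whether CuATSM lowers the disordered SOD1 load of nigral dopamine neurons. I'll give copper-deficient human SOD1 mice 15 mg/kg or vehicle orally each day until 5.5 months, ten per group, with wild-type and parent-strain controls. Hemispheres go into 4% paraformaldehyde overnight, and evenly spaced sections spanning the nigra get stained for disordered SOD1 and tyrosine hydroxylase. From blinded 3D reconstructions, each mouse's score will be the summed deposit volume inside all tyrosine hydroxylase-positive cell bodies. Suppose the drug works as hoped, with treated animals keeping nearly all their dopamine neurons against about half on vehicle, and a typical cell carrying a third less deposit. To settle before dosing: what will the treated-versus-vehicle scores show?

Let's follow one dopamine neuron. On vehicle, it accumulates disordered SOD1 and has about an even chance of surviving to fixation. If it dies, its deposits leave our score, because we count only what lies inside tyrosine hydroxylase-positive cell bodies. On CuATSM, it carries less deposit but almost always survives to be counted.

Our sum is therefore neuron number multiplied by mean deposit per neuron. If we start with 100 neurons, vehicle leaves 50 carrying one unit each, giving 50. Treatment leaves nearly 100 carrying two thirds of a unit, giving about 67. To get a lower treated score, we would need the load per cell to fall by more than half.

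We should also consider that the most burdened vehicle neurons may die or lose tyrosine hydroxylase first. That would make a comparison of survivors understate the benefit, but it does not change this arithmetic, which already uses the cells we can see.

We should expect treated scores roughly a third higher than vehicle, making a working drug look as though it increases deposits. Before dosing, we should make the endpoint deposit volume per neuron, or per unit of cell body volume, averaged within each mouse, and report stereological neuron counts separately.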